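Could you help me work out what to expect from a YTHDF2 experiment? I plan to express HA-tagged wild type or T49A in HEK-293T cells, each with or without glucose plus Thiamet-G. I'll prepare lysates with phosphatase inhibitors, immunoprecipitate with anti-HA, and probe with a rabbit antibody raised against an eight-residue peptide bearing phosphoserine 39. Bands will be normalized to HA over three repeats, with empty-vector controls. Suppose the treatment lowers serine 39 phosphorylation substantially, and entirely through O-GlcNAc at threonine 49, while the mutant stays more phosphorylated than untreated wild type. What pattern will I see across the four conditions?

The blot reports antibody binding per unit of recovered HA protein, so the first question is whether that binding depends on phosphoserine 39. A phosphopeptide antiserum can contain antibodies to the unmodified sequence or to similar phosphosites, which empty-vector lanes cannot reveal. If binding ignored the phosphate entirely, all four normalized bands would be about equal. Partial cross-reactivity would only compress the differences. As a rough illustration, background as large as the untreated specific signal would turn a true 70% fall into an apparent 35% fall. Hiding a substantial change therefore requires background to dominate, and nothing here suggests that it does. An S39A sample and a phosphatase-treated precipitate would establish that floor.

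The sugar or the mutation could also alter antibody binding directly. However, an eight-residue peptide containing serine 39 cannot extend to residue 49, and a single sugar ten residues away is unlikely to mask the epitope on a denatured blot. Phosphatase inhibitors should preserve the differences present at lysis, while HA normalization accounts for changes in protein abundance.

The expected pattern is a clear band for untreated wild type, a substantially weaker band for treated wild type, and stronger bands of about equal intensity for untreated and treated T49A. The mutant does not respond because it lacks the site through which the treatment is assumed to act entirely. After normalization, the two mutant conditions will therefore be highest, untreated wild type intermediate and treated wild type lowest, with no specific band in the empty-vector lanes.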